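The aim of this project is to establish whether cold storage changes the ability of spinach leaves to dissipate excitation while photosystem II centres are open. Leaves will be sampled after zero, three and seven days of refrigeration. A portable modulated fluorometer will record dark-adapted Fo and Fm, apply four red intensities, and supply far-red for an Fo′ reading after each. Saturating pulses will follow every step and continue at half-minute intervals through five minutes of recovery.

Most analysts would begin with the raw difference between Fo and Fo′. However, the instrument's far-red may raise its measuring-beam output, shrinking that already small difference and understating quenching.

We will therefore determine the far-red on/off signal ratio of an inert fluorescent standard at the study settings, with a non-fluorescent blank to reveal offsets. If the ratio differs from one, all readings under far-red will be divided by it. A constant photosystem I signal will then be subtracted throughout, using 20%, 30% and 40% of Fo in turn.

The primary outcome will be (Fo/Fo′ − 1) × Fm/Fo, compared across storage times.

Because quenching can relax during reopening, we will also regress Fm/F′ − 1 on Fm/Fm′ − 1, taking F′ within a second before Fm′. Only reopened points without actinic light will qualify. Each leaf will have its own fit, since photoinhibition can move intercepts. The slope should match the primary outcome divided by Fm/Fm′ − 1, and any mismatch will be investigated before we attribute changes to storage.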